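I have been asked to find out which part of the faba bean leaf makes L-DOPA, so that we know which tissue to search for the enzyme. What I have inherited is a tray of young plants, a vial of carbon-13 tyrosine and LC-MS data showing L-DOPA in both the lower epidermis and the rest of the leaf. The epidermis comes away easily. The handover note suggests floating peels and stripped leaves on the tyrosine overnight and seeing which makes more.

Floating the pieces would rule out transport, but could I believe an empty peel? Lupin epidermis can lose nearly all its alkaloids within hours in medium, despite being a major producer. If bean peels behave similarly, I could dismiss the very tissue I want. Analyzing the medium might not help, since the cells could be dying or consuming the product. So I will label the leaf whole and peel only at harvest.

1. I will stand detached leaves with their cut petioles in labeled tyrosine, feeding continuously under normal growth conditions. Controls get unlabeled tyrosine. It dissolves poorly, so I will try 1 mM.
2. I will harvest at least three leaves each at 0, 6, 10, 18 and 24 hours. I need the early ones in case the product spreads.
3. At each harvest, I will peel the lower epidermis and immediately freeze peel and remainder separately in liquid nitrogen.
4. The remainder includes upper epidermis, so I will attach a portion to a slide, upper side down, freeze it on dry ice and scrape off mesophyll with some veins.
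5. I will measure labeled tyrosine and both forms of L-DOPA, normalized to tissue mass and an internal standard.
6. I will compare labeled product and percent labeling, 100 × labeled / (labeled + unlabeled), at each time. A source should tend to lead in both, though a large existing pool lowers the percentage. If the leader also holds more labeled tyrosine, delivery could explain its lead.
7. Rapid import would still be possible, so I will book mass spectrometry imaging of extra leaves at 6 and 10 hours.

These timings rest on limited lupin evidence and need a pilot in bean. Before trusting any floated peel, I will compare its unlabeled L-DOPA before and after incubation.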